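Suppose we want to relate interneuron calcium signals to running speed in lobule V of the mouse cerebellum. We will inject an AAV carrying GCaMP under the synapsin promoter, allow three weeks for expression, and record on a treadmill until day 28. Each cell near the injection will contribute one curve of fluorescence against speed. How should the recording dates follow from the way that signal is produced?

A useful signal requires enough indicator and a healthy cell. Call the first bright day E and the first day of visible damage B. Allowing a margin, recordings belong between E and B minus 2–3 days.

Waiting three weeks assumes B is distant. Yet with AAV2/1-hSyn-D3cpv in young mouse crus II, interneurons near the injection are ready on days 3–4 and usable until around day 6. Blebbing and death follow, seen but not quantified. GCaMP in lobule V may behave differently, so measure E and B.

Give two or three mice the working dose and two or three a tenfold dilution. Collect structural stacks every 2–3 days from day 3 through day 31, looking for blebs and missing cells.

Why would the cells die? Nobody knows. Concentrated virus, contaminants and excess indicator are all candidates.

If the working dose stays harmless, keep your dates. If only the dilution does, and it is bright enough, use that. Otherwise, pilot mannitol pretreatment with next-day window mounting, and finish 2–3 days before damage appears.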